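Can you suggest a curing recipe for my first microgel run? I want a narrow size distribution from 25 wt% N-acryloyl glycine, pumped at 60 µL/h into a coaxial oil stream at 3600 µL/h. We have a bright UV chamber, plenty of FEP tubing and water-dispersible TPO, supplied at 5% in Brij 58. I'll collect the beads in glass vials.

Be careful in deciding how forcefully to start the reaction. Past a certain point, extra force tends to feed side effects more than it helps. Cells being anchored into a swelling gel for microscopy show this: treat them too long and their compact structures expand poorly, probably from excessive fixation.

Your temptation will be extra powder, but each part of TPO brings nineteen parts of surfactant. That is probably why a mere 0.1 wt% yields small, erratic beads, as lower interfacial tension favours a jet over regular drops. You would lose your narrow distribution before the light ever reached it.

Begin with the least that gels, taking 0.001 wt% of whole powder as your first try. Make a 0.1 wt% stock and weigh 10 mg into each gram of aqueous phase. Hold the monomer at 25 wt% and put 1.2 mL of tubing in the chamber, giving the roughly 20 minutes that cures this mixture. If the product looks turbid, increase the exposure first.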